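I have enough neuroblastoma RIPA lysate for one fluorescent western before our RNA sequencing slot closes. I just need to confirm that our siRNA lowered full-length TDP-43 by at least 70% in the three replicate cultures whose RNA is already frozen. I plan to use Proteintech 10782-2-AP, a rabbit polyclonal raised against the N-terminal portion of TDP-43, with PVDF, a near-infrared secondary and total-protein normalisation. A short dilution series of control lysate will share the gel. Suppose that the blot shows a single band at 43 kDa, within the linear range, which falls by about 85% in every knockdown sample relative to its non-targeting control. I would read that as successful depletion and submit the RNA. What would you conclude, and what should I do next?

The question is whether an 85% loss of the 43 kDa band could appear while full-length TDP-43 remained above 30% of control.

Antibody specificity comes first. As a matter of reagent knowledge, 10782-2-AP is widely used to detect full-length human TDP-43, and the supposed result supports that independently. An unrelated protein would have to run at the expected size and also fall with the targeting siRNA in all three cultures. A comigrating protein that did not respond would add signal to every lane and make the knockdown look weaker. Any uncertainty about which fragments the antibody sees is immaterial, since the criterion concerns the full-length protein.

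Underloading or poor transfer could also weaken a band, but total-protein normalisation would expose both, and a local transfer fault is unlikely to select every knockdown lane. A nonlinear response could exaggerate the fall, but the bands lie within the range established by the dilution series on the same gel. The remaining signal is about 15%, so it would have to be underestimated twofold for the threshold to be missed.

The most serious alternative is that TDP-43 has moved into the RIPA-insoluble pellet, which this protein is known to do under stress. A cleared lysate could not distinguish that from depletion. However, most of the protein would have to aggregate specifically in cells given an siRNA that reduces its synthesis, while remaining soluble in the non-targeting controls. Lower abundance should, if anything, disfavour aggregation, and nothing described suggests such a stress. Masking of the epitope is similarly implausible with a polyclonal antibody on denatured protein.

Off-target effects of the siRNA could influence the eventual expression profile, but they do not bear on whether TDP-43 fell, and another blot would not resolve them.

None of these alternatives credibly explains the result. It can be concluded with high confidence that full-length TDP-43 was depleted by more than 70% in all three cultures. The blot should be run as planned and, given that result, the RNA submitted.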